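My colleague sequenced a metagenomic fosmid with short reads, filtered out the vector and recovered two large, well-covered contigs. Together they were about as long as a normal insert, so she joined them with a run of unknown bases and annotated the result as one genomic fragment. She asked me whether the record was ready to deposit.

The join is unsupported. One fosmid can carry two unrelated inserts between two vector copies, which short-read assembly collapses and filtering conceals. Normal length does not exclude this, provided the whole circle fits the packaging range of roughly 38 to 52 kb. She should assemble long reads with vector retained, requiring reads across each entire backbone into both unique flanks. An enzyme cutting once per backbone and nowhere else should confirm the count. Until then, she should deposit two contigs of unknown linkage, possibly from different organisms.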